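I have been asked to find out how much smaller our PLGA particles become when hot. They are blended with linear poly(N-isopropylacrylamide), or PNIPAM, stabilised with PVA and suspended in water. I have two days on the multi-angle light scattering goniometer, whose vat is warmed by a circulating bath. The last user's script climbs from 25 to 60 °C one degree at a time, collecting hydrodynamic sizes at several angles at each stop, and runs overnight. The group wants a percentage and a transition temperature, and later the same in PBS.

Before I reuse that script, I should work out how fast it heats. Covering 35 degrees overnight means about 0.05 °C/min. That matters because our PNIPAM is uncrosslinked, so its hot size depends on how quickly it crosses 32–35 °C. Particles that would roughly halve in a jump could lose less than a tenth of their diameter overnight. Longer holds are unlikely to help, since the size set during heating persists in water.

The bath is too sluggish for a jump, so I will move the sample instead, keeping one concentration throughout.

1. I will take five readings at 25 °C, about 10 seconds apart, at one angle. A peak around 10–25 nm in the volume distribution would suggest free polymer.
2. I will remove the cell, preheat the vat to 60 °C and put the cell back. I need about 10 °C/min or faster, which I will verify with a thermocouple in a matching cell of water.
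3. Once the sample is hot, I will allow about 30 seconds, longer if it drifts in water, and take five more readings.
4. I will cool to 25 °C and confirm that the original distribution returns, completing three to five cycles.
5. I will find the transition in a separate run, with 1 °C steps from 30 to 36 °C, then 38, 40 and 60 °C. This will probably end at a larger size.
6. If the endpoints disagree, I will run continuous ramps from 0.1 °C/min to my fastest rate, resetting at 25 °C each time, and fit the hot diameter to d = a − b·log₁₀(rate). The evidence for that relation is narrow, so I need my own coefficients.
7. I will report 100 × (1 − hot diameter/cold diameter) from the jumps, with the heating rate, distribution weighting, medium and time since heating.

In PBS, hot PNIPAM can aggregate for hours and may not recover on cooling. How our blend behaves in salt is uncertain, so I will read it promptly alongside a water control.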